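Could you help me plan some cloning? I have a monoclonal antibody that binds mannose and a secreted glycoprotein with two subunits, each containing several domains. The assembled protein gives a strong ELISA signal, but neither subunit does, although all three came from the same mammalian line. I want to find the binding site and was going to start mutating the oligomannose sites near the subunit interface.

Hold off on the interface and screen the individual domains against the assembled protein first. Limited evidence shows that negative subunits can contain strongly binding domains.

If one binds, disable each of its N-linked sites separately. Cover the complex-type positions, because mannose binders can still require them. Rank mutants by titration area relative to wild type.

Next, rebuild the damaging mutations, alone and together, in the assembled protein, and try deleting that domain. Fragment contacts can be incidental, so withhold your conclusion until then. If every domain is negative, map directly in the assembled protein.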